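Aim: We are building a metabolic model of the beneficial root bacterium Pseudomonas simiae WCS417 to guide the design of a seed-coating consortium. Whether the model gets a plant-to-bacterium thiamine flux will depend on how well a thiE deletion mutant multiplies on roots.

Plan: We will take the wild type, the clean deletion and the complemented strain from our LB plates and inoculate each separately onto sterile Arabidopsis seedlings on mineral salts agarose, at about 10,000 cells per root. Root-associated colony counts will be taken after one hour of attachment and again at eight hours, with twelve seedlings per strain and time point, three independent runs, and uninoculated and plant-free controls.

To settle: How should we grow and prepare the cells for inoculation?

Our LB plates contain yeast extract, so the mutant will come off them well supplied with thiamine. Washing removes what is outside the cells, but leaves the thiamine pyrophosphate inside, much of it bound to enzymes. This cofactor is reused and passed to daughter cells, so a stocked cell may divide several times without making any. Between one and eight hours we can expect only a few doublings. The mutant could therefore match the wild type on inherited vitamin alone, and we would wrongly credit the plant.

The plant-free control would probably miss this. Mineral salts agarose offers almost no usable carbon, so cells there should barely grow whatever their reserves. Growth only on roots could simply mean that the root supplied carbon while LB supplied thiamine. Complementation does not resolve that either, although it does cover unintended effects of the deletion.

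Other sources worry us less. Separate inoculation prevents the wild type from feeding the mutant, and sterile seedlings with uninoculated controls address other microbes. The one-hour count accounts for differences in attachment. Dying cells could release thiamine to their neighbours, but that is another reason to use a depleted inoculum that is still healthy.

Holding cells in buffer would do little, because the reserve is diluted mainly by growth. Prolonged starvation could instead injure the mutant and cause a lag that hides real provision by the root. We want cells that have only just become limited, and we are fairly confident that this will make the short assay interpretable.

We should therefore wash all three strains and grow them in defined glucose medium without thiamine, diluting as needed to keep the wild type and complemented strain growing exponentially. We will harvest when the mutant's growth first levels off, wash in mineral salts, and inoculate about 10,000 viable cells per root. As our one added check, we will incubate some of each inoculum at comparable density without plants, with glucose, both with and without thiamine. If the mutant stays flat for eight hours without the vitamin and grows promptly with it, multiplication on roots will be good grounds for adding the flux.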